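Fluorescent heme sensors are meant to report how much free heme a yeast cell holds. Their customary baseline comes from a laboratory strain whose faulty Hap1 regulator raises that level. Judged against it, healthy strains seem starved of heme, and further decreases fall below the usual sensor's range.

Knockdowns in HepG2 liver cancer cells have a related problem. The line has almost no RNA for the normally widespread enzyme NSD1, so a null result can be mistaken for redundancy. In both cases, a familiar stock was taken as normal in a respect that needed checking.

Consider this request to our histology core.

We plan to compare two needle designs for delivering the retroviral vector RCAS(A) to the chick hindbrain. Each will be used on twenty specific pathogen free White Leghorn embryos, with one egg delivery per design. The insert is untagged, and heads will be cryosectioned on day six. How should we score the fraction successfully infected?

Your eggs are the familiar stock, and their unchecked property is production of Gag, the usual infection marker. As with the yeast, the background raises the reading; unlike HepG2, it supplies something extra. Inherited proviruses make Gag in many certified embryos, so missed injections would score as hits, and differences between deliveries could favour either needle.

You can calibrate a yeast strain, but a few uninjected eggs cannot calibrate their flockmates. Expression differs from embryo to embryo, and its patches mimic infected clones.

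Please score the vector's subgroup A envelope, which differs from the inherited subgroup E. Start anti-A serum at 1:5000 overnight at 4°C. Support for this serum is limited, so include infected, uninjected and secondary-only sections. Alternatively, request in situ hybridization for subgroup-specific gp85.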